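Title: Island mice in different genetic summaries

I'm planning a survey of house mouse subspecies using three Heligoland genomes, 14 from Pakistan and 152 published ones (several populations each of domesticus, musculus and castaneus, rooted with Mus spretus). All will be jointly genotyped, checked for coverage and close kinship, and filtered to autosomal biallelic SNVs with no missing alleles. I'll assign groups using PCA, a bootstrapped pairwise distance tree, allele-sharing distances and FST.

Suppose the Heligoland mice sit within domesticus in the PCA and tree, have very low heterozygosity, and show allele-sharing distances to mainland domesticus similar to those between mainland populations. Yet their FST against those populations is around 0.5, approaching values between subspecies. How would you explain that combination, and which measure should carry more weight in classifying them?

FST measures differentiation relative to total diversity, so it rises when one population loses variation. As a rough illustration, if between-population diversity equals mainland diversity and island diversity is zero, average within-population diversity is halved and Hudson's FST is 0.5, without any additional divergence.

The processing steps could add distortions of their own. Genotype calling at low depth can lose heterozygotes, while excluding missing calls favours easily mapped regions. However, coverage is checked and all mice share the same sites, so neither should erase diversity in one population alone. Three genomes make FST imprecise, but a sample-size-corrected estimator avoids substantial inflation.

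Gene flow could also mislead a tree. Enough foreign ancestry to change the classification would pull these mice out of the domesticus PCA cluster and increase their distances, and neither is seen. Minor introgression remains possible without altering the assignment.

The combination is best explained by a founder event and strong drift in an island population of domesticus. Allele-sharing distances, supported by the PCA and tree, should carry more weight for classification. The high FST should be reported alongside heterozygosity as evidence of isolation and lost diversity.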